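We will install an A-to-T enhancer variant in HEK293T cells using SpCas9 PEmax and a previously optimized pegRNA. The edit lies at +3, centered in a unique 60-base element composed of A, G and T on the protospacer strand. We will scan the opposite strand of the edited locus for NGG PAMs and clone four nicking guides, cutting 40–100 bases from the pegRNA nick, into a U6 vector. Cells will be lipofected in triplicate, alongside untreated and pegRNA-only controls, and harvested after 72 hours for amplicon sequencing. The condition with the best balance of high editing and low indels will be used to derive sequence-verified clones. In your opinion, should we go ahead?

Let's draw both strands and put the pegRNA nick at zero. With the edit at +3, the element runs from roughly 27 bases upstream to 33 downstream. Its protospacer strand contains no C, so the opposite strand contains no G and cannot offer an NGG PAM anywhere within it. Changing A to T does not create one.

Does that leave us without nicking guides? It effectively excludes an edit-specific PE3b guide, whose spacer would have to overlap the variant. But we want cuts 40–100 bases away, and Cas9 nicks three bases from its PAM, so the relevant PAMs lie in the flanking DNA. Nothing stated restricts the composition there. As a rough estimate, 120 bases of balanced sequence would offer seven or eight sites on that strand, making four guides plausible.

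Now we follow the edit itself. It is copied into a flap close to the nick, and the optimized pegRNA gives us reason to trust that step. Mismatch repair could erase it, but HEK293T cells are partly deficient in that pathway, and the second nick favors retention of the edited strand. The PAM survives, so renicking is possible, although the +3 change introduces a seed mismatch that should reduce it. Nicks on both strands can also produce indels, which is exactly what the comparison with pegRNA alone measures.

At harvest, 72 hours should give enough editing to rank the guides, and the element's uniqueness helps us assign reads correctly. Bulk percentages will not tell us whether every copy in an aneuploid cell is edited, but we are using them only to choose a condition, and the resulting clones will be sequenced.

I would go ahead as planned. I am fairly confident that the unusual composition poses little risk, because the nicking window lies outside it.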